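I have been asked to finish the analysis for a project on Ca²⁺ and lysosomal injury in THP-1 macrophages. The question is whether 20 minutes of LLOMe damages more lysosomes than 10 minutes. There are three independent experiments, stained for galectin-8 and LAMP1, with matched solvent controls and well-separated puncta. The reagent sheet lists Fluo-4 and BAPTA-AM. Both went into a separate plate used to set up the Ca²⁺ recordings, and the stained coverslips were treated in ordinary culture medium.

I should count galectin-8-positive lysosomes in the usual way and compare the two exposure times. The marker picks up both early and extensive damage, which suits these short treatments.

It would be a poor choice if I were comparing cells with and without Ca²⁺ chelation. Galectin-8 recruitment can need local Ca²⁺ leakage, at least at macrophage phagosomes, so BAPTA-AM can remove the puncta from membranes that are still broken. That comparison would call for galectin-3. Here, though, the chelator went into another plate. None of the cells I am scoring received it, and their only difference is the exposure to LLOMe. I have no reason to restain them.

I will segment LAMP1 and galectin-8 with the same settings across conditions, then count positive compartments per cell. If lysosome numbers differ, I will use the positive fraction. For each time and experiment, I will subtract the mean of the matched solvent control. Then I will compare the 10-minute and 20-minute values, paired by experiment, and report the difference as a difference in lysosomal damage.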